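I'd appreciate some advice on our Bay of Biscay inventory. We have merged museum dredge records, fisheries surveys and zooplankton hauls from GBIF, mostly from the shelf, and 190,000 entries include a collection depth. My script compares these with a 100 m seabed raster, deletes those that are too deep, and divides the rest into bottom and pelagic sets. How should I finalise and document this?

Replace that single deletion with two checks, each with its own reported count. Discard entries deeper than 500 m that plot in the zone shallower than 500 m, probably a few per thousand. Then mark, but preserve, entries exceeding their raster depth by more than the depth accuracy.

Deleting by pixel could cost half your 190,000, chiefly shelf records, and leave a remainder only about 5% benthic. Valid dredge samples can fail because they lie on the boundary.

Findings differ between labs, so measure both rates on a random draw first.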